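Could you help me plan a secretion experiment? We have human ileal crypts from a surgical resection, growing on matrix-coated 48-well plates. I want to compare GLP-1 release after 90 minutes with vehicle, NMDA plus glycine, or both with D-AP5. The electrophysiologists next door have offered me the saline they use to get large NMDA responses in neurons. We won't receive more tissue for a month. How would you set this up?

Check their recipe, because it probably lacks magnesium. That relieves channel block, but can rapidly strip established crypts off the plate. Calcium is no safeguard, and neither is success with GLUTag cells.

Wash and stimulate in 1.2 mM Mg²⁺ until you have shown that less is tolerated. This warning rests on one laboratory's experience, with no known safe minimum. Rehearse all handling and the full 90 minutes at 1.2, 0.6, 0.3 and 0.1 mM, photographing marked fields at both ends. For stimulation, take the lowest level that leaves crypt retention, LDH leakage, and basal and forskolin/IBMX-evoked secretion unchanged.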